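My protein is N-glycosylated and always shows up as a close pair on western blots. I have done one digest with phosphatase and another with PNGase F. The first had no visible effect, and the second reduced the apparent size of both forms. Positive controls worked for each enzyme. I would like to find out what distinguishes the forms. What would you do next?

I would try the phosphatase again after removing the N-glycans. Separate digests can both leave a doublet that disappears when the treatments are combined. A working control cannot show that your protein's phosphate is accessible, or that losing it would visibly move the glycosylated form. The evidence for this is sparse and the mechanism unsettled, but checking takes one blot.

1. Make lysate with protease inhibitors and no phosphatase inhibitors. Denature it, then add nonionic detergent to protect the enzymes from SDS.
2. Set up identically handled mock, phosphatase-only, PNGase-only, and two-enzyme samples. Add phosphatase and cofactors after the deglycosylation period.
3. Load the last two next to each other, since their band spacing decides the question.

A gap that closes on adding phosphatase suggests phosphorylation, provided the total signal is retained and phosphatase inhibitors block the change. Mass spectrometry can confirm it. A gap that outlasts complete digestion justifies turning to proteolysis, O-glycosylation, or alternative initiation, though it cannot exclude resistant phosphate. For now, record phosphorylation as an open question.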